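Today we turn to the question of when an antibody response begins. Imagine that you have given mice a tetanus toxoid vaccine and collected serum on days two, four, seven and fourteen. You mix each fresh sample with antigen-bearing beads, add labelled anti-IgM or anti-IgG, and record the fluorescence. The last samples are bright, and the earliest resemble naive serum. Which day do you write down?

Most of you would pick the first positive day, but that may be too late. Complement in fresh serum can cut your signal roughly two- to tenfold, so faint responses vanish while bright ones reassure you. Can you dilute the problem away? You can for abundant IgG, but you lose scarce IgM. Instead, give the serum 30 minutes at 56°C, test at 1:20, and set your cutoff from negatives heated the same way. Not every laboratory sees a gain, so compare heated and untreated portions, and keep whichever better distinguishes weak positives.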